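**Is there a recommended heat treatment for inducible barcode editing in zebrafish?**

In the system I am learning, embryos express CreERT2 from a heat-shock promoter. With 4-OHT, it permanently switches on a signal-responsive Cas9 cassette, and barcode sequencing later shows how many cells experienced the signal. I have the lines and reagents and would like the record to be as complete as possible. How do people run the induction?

**Best answer:** Pulse often. One shock marks only about one barcode in five, and three distant shocks hardly help. Cycling marks nearer four in five, with bigger deletions but apparently similar survival.

Shock eight-hour embryos (37°C, 35 minutes), then keep them in 10 µM 4-OHT. From 24 hours, run 16 thermocycler cycles (37°C for 25 minutes, 28.5°C for 45), with each embryo in its own PCR tube of 100 µl drug solution, replaced after cycle four. At 48 hours, finish with four hours in dishes of drug and wash. Data are sparse, so verify by sequencing against one shock.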